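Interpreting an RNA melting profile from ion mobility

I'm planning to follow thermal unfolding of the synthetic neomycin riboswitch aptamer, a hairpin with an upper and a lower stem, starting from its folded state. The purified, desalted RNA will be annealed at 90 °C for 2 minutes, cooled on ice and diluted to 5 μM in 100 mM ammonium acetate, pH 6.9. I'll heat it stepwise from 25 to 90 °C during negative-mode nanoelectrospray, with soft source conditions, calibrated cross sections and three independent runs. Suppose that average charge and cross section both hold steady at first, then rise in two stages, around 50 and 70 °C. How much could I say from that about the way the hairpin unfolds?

Heated to 90 °C and chilled, the RNA should close into its hairpin, since rapid cooling favours folding within one strand. Some strands could pair into dimers in the concentrated stock and later separate, adding a false stage. That would require a substantial dimer population, which is unlikely after snap cooling and should be visible in the spectra.

In the emitter, each molecule opens and closes far faster than the temperature is stepped, so it stays near equilibrium. It spends minutes hot, but desalted RNA near neutral pH should suffer limited cleavage, and fragments are excluded by selecting the intact mass.

Its least certain moment is the exit. In a cooling, shrinking droplet it may partly refold or collapse, and the charge it acquires then influences its size. Charge and cross section are therefore not independent witnesses. These effects could readily shift midpoints and distort step heights, although smooth changes in spraying are less likely to create two distinct steps after a flat baseline.

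The profile would reasonably support unfolding in at least two stages, through a partly open intermediate, with apparent transitions near 50 and 70 °C. Opening of the lower stem followed by the loop-closed upper stem is a plausible model, but these global averages cannot identify which pairs break or give reliable intermediate populations. A UV melt in the same buffer would check the temperatures, while stem-specific mutations or imino proton NMR would establish the order.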